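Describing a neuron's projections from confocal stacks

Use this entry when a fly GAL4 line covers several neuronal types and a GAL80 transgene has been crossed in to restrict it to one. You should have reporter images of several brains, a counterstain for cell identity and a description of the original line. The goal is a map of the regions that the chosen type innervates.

The usual approach deletes from consideration all cells expressing the gene whose promoter drives GAL80, then credits every visible fiber to the target. Repression can succeed in one group and fail throughout another, so this can give the target its neighbors' branches.

1. Put all of the original line's cell types on the scoring sheet. Delete one only after counterstained brains show it lacks your reporter. This matters most, because you will not look for a type you have already dismissed.
2. Identify labeled somata in each brain by position and marker, since labeling can differ between animals.
3. Trace unwanted types first, using their known single-cell anatomy. One missing branch does not exclude a type, because fine fibers can be invisible.
4. Assign the remainder provisionally to the target. Leave shared paths unassigned, as exclusion works only for known, distinguishable arbors.
5. Confirm the branches with independent, narrower drivers, especially at endpoints, where mixed labeling can exaggerate their reach. Inspect those drivers' somata too, since they may also include extra cells.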